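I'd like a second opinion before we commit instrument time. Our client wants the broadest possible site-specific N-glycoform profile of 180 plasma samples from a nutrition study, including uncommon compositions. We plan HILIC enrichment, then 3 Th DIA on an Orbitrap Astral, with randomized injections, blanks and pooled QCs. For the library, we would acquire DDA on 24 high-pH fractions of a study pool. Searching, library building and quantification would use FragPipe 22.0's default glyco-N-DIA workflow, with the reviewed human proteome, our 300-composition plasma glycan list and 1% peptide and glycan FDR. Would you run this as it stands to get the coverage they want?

HILIC favours more hydrophilic glycopeptides and will lose some with small glycans, but it is a reasonable broad enrichment for plasma. Glycoforms of one peptide share many fragments, although 3 Th windows separate most of their precursors. Randomization, blanks and pooled QCs cover drift and carryover.

Pooling dilutes a glycoform confined to one participant by up to 180 times. The 24 fractions recover some depth, so compositions that are scarce but widely shared have a fair chance of identification, while individual rarities remain a limitation.

Identification in DDA does not guarantee quantification, however. The 300 compositions define what MSFragger can search for. Its results then pass through glycan assignment and EasyPQP library conversion before DIA-NN sees them. EasyPQP ordinarily annotates modifications by matching their masses to Unimod, which contains only a subset of possible glycans. If the default glyco workflow relies on that matching, confidently identified compositions without an entry could drop out. The loss would fall mainly on the uncommon glycans the client wants, and neither FDR control nor tight QC precision would reveal it. Whether version 22.0 behaves this way is uncertain, but it is a specific risk and cheap to test.

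The acquisition plan looks sound, but the default processing should not yet be trusted to deliver the broadest coverage. Before committing the 180 samples, run a few library fractions and one pooled DIA injection, and compare the compositions passing FDR in the search with those in the library and final report. If whole compositions vanish at conversion, extend the modification definitions or use a library export that preserves them, then run the study as designed.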